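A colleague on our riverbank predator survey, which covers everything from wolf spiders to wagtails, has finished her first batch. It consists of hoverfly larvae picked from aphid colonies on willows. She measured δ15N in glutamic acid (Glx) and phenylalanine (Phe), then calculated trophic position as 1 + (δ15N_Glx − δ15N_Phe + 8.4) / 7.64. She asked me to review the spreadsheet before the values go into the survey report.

Each ordinary feeding step raises δ15N much more in Glx than in Phe, widening their difference by about 7.6‰. Dividing by that amount counts the steps, provided that they all behave alike.

Spiders appear to break that condition by adding only about 1.9‰. Had this batch been the wolf spiders, their own step would have needed its own term to avoid a shortfall of roughly three quarters of a level. These are hoverfly larvae, however, and the chain from willow to aphid to larva contains no spider. Being a riverbank predator is no reason to borrow the spider constant, which would inflate her values by about 0.75.

Her baseline is also appropriate. Willow is a C3 plant, with an expected Glx−Phe difference of about −8.4‰, and she has correctly subtracted that negative value. The aphids feed on sap, so no algal share is needed.

The calculation can go forward as written, with uncertainty from the measurements, the plant baseline and the enrichment constant reported alongside it.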